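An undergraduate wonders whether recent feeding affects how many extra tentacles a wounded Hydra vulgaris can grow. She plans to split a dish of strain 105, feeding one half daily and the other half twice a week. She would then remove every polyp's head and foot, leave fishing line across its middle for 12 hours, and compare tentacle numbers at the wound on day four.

Question 1. When does the choice of animals leave an experiment like this with nothing to compare?

It does so when the animals are AEP. That strain produces no ectopic oral structures after this operation, whereas Basel and 105 produce them. Early expression data give no warning, because impalement turns on Wnt genes in all three.

Question 2. Does she need different animals or a preliminary test?

She needs neither. Her dish contains 105, which already gives the response, and she is comparing two treatments within that stock. A trial next to Basel is meant for stocks whose ability to form ectopic heads is unknown.

Question 3. How should she carry out the comparison?

She should follow her plan, treating the two feeding groups identically at surgery. The line should be 0.3 mm thick and go in immediately after both ends are removed, and polyps that heal around it should be left out. She can then count ectopic tentacles on day four and compare the two groups of 105 directly.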